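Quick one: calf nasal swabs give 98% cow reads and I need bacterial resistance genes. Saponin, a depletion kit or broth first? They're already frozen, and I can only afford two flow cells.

I'd go with broth first, provided you want to know which resistance genes are present rather than their natural abundance. Freezing damages bacteria, so saponin and most depletion kits destroy some bacterial DNA along with the cow's, and nasal swabs have little to spare.

Try this on four to six swabs, ideally including known positives and a negative, before using a flow cell:

1. Thaw once, vortex into 1 mL of PBS or the existing transport medium, and keep half for direct extraction or depletion.
2. Put the rest, with the swab head, into 14 mL of brain heart infusion with 1% glucose, without antibiotics. Stir vigorously at 35°C under a breathable seal alongside a blank, sampling 1 mL at the start and every two hours from 8 to 16.
3. Spin at 300 g for five minutes to remove cow cells, then pellet the supernatant at 10,000 g for ten minutes. Wash and extract with enzymatic lysis or brief bead beating.
4. Compare with the direct extract using bacterial 16S and bovine qPCRs, plus Mannheimia, Pasteurella and Histophilus assays if they matter to you. Histophilus can grow here despite its usual need for CO₂ and supplements, but it and Pasteurella can peak hours after Mannheimia and total 16S level off. Harvest when your targets are jointly highest in the positive swabs, probably around 14 hours, though your timing may differ. You need enough DNA and a shift in the bacterial to bovine ratio of about six cycles, which should give roughly half bacterial reads.
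5. Assuming MinION cells, start with about 12 barcoded samples plus the blank, and let that depth decide how many go on the second.

Broth favours fast growers and will largely miss Mycoplasma bovis, so a missing gene doesn't prove absence. Swabs frozen dry at minus 80°C can still grow, but survival without glycerol may be poor at minus 20°C.

If little grows, or you need relative abundances, try a kit such as MolYsis or HostZERO and check bacterial losses with the same qPCRs. Saponin is cheaper, but better suited to fresh swabs or clearing leftover host DNA after broth. For a known list of genes, direct qPCR is more sensitive and needs no flow cell.

Freeze future swabs at minus 80°C in 15 to 20% glycerol.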